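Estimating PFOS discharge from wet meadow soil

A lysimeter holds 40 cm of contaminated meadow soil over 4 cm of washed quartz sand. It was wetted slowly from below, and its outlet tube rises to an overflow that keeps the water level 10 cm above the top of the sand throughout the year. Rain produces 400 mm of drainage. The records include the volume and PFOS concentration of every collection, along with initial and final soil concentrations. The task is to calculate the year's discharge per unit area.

PFOS in lysimeter drainage can be strongly delayed by air-water interfaces in an underlayer, even though quartz grains themselves sorb little. In drained coarse sand, each centimetre may postpone breakthrough by roughly 65 mm of drainage, a figure uncertain severalfold. Here, however, the overflow keeps the whole bed submerged. Its pores are filled with water, so that store is essentially absent and the standard calculation is appropriate.

The breakthrough depth shows the scale. It is D = L(θ + KA), where L is thickness, θ is volumetric water content, K is the interfacial partition coefficient and A is air-water interfacial area per volume. With A near zero and θ about 0.37, the 4 cm bed gives about 15 mm. This is just its pore water, and it amounts to less than 4% of the year's drainage.

Proceed as follows.

1. Check blanks and analytical recoveries, and match every concentration to the volume collected over the same interval.
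2. Multiply each concentration in micrograms per litre by its volume in litres, and add the products to obtain the discharged mass.
3. Divide that mass by the lysimeter's surface area in square metres to obtain the annual discharge per unit area.
4. Divide the same mass by the total volume to obtain the flow-weighted mean concentration. A simple average would give small collections too much weight.
5. Convert the soil concentrations to inventories using dry soil mass. Compare the initial inventory with the final inventory plus discharge, allowing for sampling uncertainty.

Report the result with the drainage depth and the water level, since it describes soil under those conditions. Interfaces in the unsaturated upper soil may slow PFOS, but that is a real property of the profile and belongs in the result. The sand requires neither redesign nor a correction for interfacial retention.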